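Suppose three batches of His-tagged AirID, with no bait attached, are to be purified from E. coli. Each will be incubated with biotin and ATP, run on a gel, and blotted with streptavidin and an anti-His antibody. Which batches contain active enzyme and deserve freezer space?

A biotin band requires both catalysis and a protein that receives the biotin. With enzyme alone, the recipient must be AirID, yet unfused AirID does not label itself detectably even when active. Good and dead batches therefore predict the same blank lane.

To separate them, supply a recipient. Incubate each batch with biotin, ATP, magnesium and an unbiotinylated AviTag protein of different size, alongside a no-enzyme control. Enzyme-dependent substrate labelling implies catalysis, though not proximity labelling. Freeze every batch that passes, then test proximity using a bait fusion and its known partner.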